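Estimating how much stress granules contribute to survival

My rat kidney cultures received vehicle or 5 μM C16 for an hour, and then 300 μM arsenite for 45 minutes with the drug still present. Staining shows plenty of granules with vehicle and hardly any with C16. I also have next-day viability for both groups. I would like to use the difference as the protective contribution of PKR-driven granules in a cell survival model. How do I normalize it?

Measure where HuR is before calculating that parameter. Stain cells given vehicle, C16, arsenite, and C16 plus arsenite. For every cell, calculate mean nuclear HuR divided by mean cytoplasmic HuR. A drop relative to the matching vehicle group means the drug has redistributed it.

Your subtraction assumes that the groups differ only in PKR-driven granules. However, C16 at this exposure resembles actinomycin D in moving HuR and TIA-1 to the cytoplasm, and granules can disappear with no decline in eIF2α phosphorylation. Check that on a blot too. These proteins regulate mRNA stability and translation, so their movement could affect survival independently. Normalizing cannot separate those contributions.

If the ratio drops, report your viability difference as an effect of C16, with a drug-only viability control. Test PKR by genetic depletion, or seek a dose and timing that inhibit it while leaving HuR nuclear. Lower doses are not established as free of the effect, so measure each. Relocation is only correlated with granule loss, but that is enough to leave your parameter ambiguous.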